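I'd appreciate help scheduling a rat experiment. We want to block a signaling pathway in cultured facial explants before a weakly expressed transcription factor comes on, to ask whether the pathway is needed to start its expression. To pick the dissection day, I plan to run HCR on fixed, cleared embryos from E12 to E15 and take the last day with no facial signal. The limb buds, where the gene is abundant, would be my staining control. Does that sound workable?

Choose the day from fresh-frozen sections. Your experiment depends on the gene still being off, and a blank whole mount is weak evidence of that. In E11.5 mice, whole-mount HCR misses low facial Scx that sections reveal, even when extra probe stains limbs and ribs well. The same miss hasn't been shown for your gene or in rat, but if it occurred you would be testing maintenance while believing you were testing initiation.

Start by freezing unfixed embryos in OCT at each age, particularly the day you would have picked. Cryosection the region you intend to explant, perform HCR on the slides, and image by confocal without clearing. Check that any dim signal is in that region and exceeds a no-probe slide taken at the same settings. Report the earliest detection with the method.

If E12 is already positive, onset is at or before E12, and you should sample younger embryos. Schedule the dissection for a stage before the first signal on sections.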